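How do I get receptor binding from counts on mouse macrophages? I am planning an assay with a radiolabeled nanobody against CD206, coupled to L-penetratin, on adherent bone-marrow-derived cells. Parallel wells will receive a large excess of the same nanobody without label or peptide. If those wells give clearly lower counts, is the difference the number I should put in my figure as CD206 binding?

Most people would report that difference, but it includes anything the cold nanobody displaces, whether or not it was on CD206. A radiolabeled anti-EGFR nanobody bearing L-penetratin is partly blocked by its peptide-free counterpart even on HEK293 cells, which nominally lack the receptor. You therefore can't safely say that "at least this much" is receptor-bound.

That applies to monolayers at 37 °C with picomolar tracer and micromolar blocker. Whether your macrophage system behaves likewise isn't established, so build in the check.

Plate verified CD206-free cells, ideally knockout macrophages from the same strain, next to your wild-type cells. Give both the conjugate with and without cold nanobody under identical conditions, and work out total minus blocked counts for each. A knockout decrease exceeding replicate scatter shows that some blocking is independent of CD206.

If you see one, the first thing to try is wild-type decrease minus knockout decrease. Show it next to the uncorrected number as an unvalidated estimate, since it presumes equal displaceable background. Until you have the knockout wells, label your axis "blockable binding."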